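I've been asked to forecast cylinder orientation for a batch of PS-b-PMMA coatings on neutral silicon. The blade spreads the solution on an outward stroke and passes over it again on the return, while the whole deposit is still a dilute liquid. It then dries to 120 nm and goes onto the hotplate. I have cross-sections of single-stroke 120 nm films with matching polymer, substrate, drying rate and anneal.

Counting two strokes as two 60 nm layers would send me to the wrong reference. Thin-layer behavior matters when a dried coat survives recoating, so that each layer can apparently order before the boundary heals and keep that orientation through annealing. Here, the return stroke crosses dilute liquid, and everything dries once as one film. There is no buried boundary. I'll forecast the orientation shown in the existing 120 nm cross-sections, run the normal anneal, and confirm it with our routine image of a cleaved edge.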